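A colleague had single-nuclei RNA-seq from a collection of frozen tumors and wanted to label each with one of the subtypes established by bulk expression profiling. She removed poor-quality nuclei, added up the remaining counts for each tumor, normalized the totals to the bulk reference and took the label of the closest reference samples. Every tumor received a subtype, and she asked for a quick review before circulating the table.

Recovered nuclei need not represent each cell type's share of bulk RNA, so adding them all does not reliably recreate whole tissue. Normal cells can instead pull a tumor toward the wrong subtype. She should identify neoplastic nuclei by markers and inferred copy number, sum only their raw counts, and classify again. Her original table becomes the comparison, with the neoplastic call favored in disagreements. Results vary between labs, and subtypes defined mainly by stroma or immune cells may be missed, so she should check both versions against matched bulk samples.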